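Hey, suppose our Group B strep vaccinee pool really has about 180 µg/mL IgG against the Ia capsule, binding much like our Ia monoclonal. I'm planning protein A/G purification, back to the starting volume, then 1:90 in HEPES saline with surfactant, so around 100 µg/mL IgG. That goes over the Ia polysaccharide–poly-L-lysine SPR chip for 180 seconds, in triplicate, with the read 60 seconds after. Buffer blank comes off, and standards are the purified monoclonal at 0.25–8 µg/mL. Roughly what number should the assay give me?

Dilution gives 180/90, or 2 µg/mL specific antibody, within roughly 100 µg/mL total IgG. The calibration uses pure monoclonal, so it relies on the sample having similar binding behaviour, which is stipulated, and on the other 98 µg/mL contributing little.

That bystander IgG could stick to the chip, and a buffer blank would not correct for it. However, purification removes most sticky serum components, physiological salt and surfactant suppress adsorption, and IgG has little attraction to cationic polylysine. Reading 60 seconds after injection also removes the bulk refractive signal and most weak binding. Specific binding should give roughly tens to hundreds of response units, against probably a few from background. Background would have to reach about a fifth of the specific signal to matter much, which is unlikely and can be checked with antibody-negative IgG.

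Obstruction is less plausible still. Unrelated IgG at about 0.7 µM neither crowds the solution nor occupies capsular epitopes, and potentially competing IgM and IgA are largely removed. Protein A/G captures all human IgG subclasses, including the IgG2 common in anticapsular responses.

The assay should read about 2 µg/mL, comfortably within the standards, corresponding to about 180 µg/mL in the pool. Ordinary purification losses might lower this to roughly 1.6–1.8 µg/mL.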